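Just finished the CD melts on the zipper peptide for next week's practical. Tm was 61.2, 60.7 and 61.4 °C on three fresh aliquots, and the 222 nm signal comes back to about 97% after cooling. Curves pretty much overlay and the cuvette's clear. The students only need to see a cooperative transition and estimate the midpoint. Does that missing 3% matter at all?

No, the missing 3% doesn't matter. Recovery of 97% is excellent for a thermal melt, and a difference that small can easily come from baseline drift or incomplete equilibration after cooling. With overlapping curves and three midpoints within 0.7 °C, the peptide is ready for the practical.

Keep the concentration, buffer and ramp rate the same next week, particularly the concentration, since a zipper's Tm depends on it. Put about 61 °C in the answer key, and allow a couple of degrees either way for midpoints estimated by eye.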